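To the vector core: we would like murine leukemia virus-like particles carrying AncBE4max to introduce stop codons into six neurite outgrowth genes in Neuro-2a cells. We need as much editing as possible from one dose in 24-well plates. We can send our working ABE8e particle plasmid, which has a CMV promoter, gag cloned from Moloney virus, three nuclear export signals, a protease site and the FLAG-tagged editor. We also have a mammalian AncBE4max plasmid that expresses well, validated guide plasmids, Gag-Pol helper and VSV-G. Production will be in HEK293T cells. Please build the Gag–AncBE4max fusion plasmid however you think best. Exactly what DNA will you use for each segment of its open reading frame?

We could simply replace ABE8e in the working plasmid, and would probably get active particles. But that design benefits from an exceptionally fast deaminase, which can edit well even when little protein is delivered. AncBE4max is larger, and its uracils must outlast cellular repair during one brief exposure. With maximum editing required from one dose, we cannot assume that fusion expression sufficient for ABE8e is sufficient here.

That makes us look at the DNA encoding Gag. Native Moloney gag evolved within a full viral transcript, with other elements helping its export and translation. Our CMV fusion lacks much of that context, and its viral codons are not optimised for human cells. The working plasmid shows that this sequence functions, but it could still limit output. Because every packaged editor is translated through gag, recoding it could improve loading without changing the protein. We need no RNA packaging signals from it, since the cargo is protein and guide.

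The other segments give us less reason to intervene. AncBE4max is already codon-optimised and expresses well. Its nuclear localisation signals could oppose packaging, but the three export signals counter that until cleavage releases the editor. Both uracil glycosylase inhibitor copies should stay, because clean C-to-T conversion is what creates our stops. The helper depends on an RNA structure for readthrough into pol, so we leave it alone.

We will use synthetic, human-codon-optimised Moloney gag with unchanged amino acids and no stop codon, followed in frame by your existing DNA for the three export signals, protease site, FLAG and linkers, in their current arrangement. Your mammalian AncBE4max sequence replaces ABE8e, retaining both localisation signals and both inhibitors, and ends with a stop. We are fairly confident of activity; the gain from recoding is plausible but unproven.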